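A faint line on a rapid test strip is easily read as a call for more gold-labeled antibody. When the same antibody also does the capturing, however, more can make it fainter, probably because the labeled copies cover the target's binding sites first. Anything added to improve detection can hinder it by occupying what a necessary partner also needs.

Users of our proteomics service should keep this in mind for requests like the following.

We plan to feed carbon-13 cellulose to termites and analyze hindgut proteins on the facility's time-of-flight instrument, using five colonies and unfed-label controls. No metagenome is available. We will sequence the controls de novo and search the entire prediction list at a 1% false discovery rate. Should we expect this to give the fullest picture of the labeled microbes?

This request also piles in material that draws on a fixed resource, which tends to squeeze out the intended user. Spectra correspond to the binding sites, correct peptides to the capture antibody, and incorrect sequences of the same mass to the excess label. In simpler communities these variants can outscore correct peptides while passing decoy control. We suspect the same in hindgut samples, leaving fewer correct identifications and more label without a credible owner.

Please trim the list before we search it, since removing false matches from the results won't bring back the true ones. With Casanovo, begin at scores above 0.99. That value isn't established for your community or this instrument, so request full searches at several cutoffs. If variants are taking spectra, tightening should move some of them to plausible gut organisms. Use the cutoff that yields the most such labeled peptides seen in at least two samples.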